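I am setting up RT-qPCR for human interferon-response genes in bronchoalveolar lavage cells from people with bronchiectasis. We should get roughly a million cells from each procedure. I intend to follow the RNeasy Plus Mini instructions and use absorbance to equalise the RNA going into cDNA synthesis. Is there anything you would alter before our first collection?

Vortex the cells for 5 minutes in the kit's lysis buffer with mixed 0.5 and 1.0 mm ceramic beads, spin at 12,000 × g for 1 minute, and load the supernatant onto its eliminator column. In stable COPD sputum, the column alone leaves bacterial DNA that reads as RNA, whereas adding beads makes it undetectable by endpoint PCR. Lavage may well benefit too, so check with universal bacterial primers, without reverse transcription. A persistent band with clean blanks would change my mind about beads sufficing and justify DNase. Otherwise, keep the beads and skip digestion.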